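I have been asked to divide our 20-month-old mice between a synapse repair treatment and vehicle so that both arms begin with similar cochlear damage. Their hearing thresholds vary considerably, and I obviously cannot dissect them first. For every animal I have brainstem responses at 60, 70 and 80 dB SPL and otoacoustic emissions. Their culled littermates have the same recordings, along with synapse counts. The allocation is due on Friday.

The balance will only be as good as my estimate of starting synapses, so that comes first. My instinct is to rank by wave 1 at 80 dB SPL, where weak outer hair cells should matter least. But with the widespread loss of old age, amplitude at 60 tends to predict counts better, even when thresholds differ. A growth slope is unlikely to improve on it.

I'll confirm that wave 1 is measurable at 60 in the poorest ears, and collect more averages if necessary. On the littermates, I'll fit synapses per inner hair cell = b0 + b1 × amplitude, matching frequency to cochlear place. Emissions can stay out, since they add little here.

Support for this level is limited to one strain, so I'll check all three levels by repeated ten-fold cross-validation, keeping each mouse together and choosing the level within training folds. The model must beat both the mean count and emissions alone.

Then I'll pair the living mice by predicted count and randomize within pairs. Individual estimates may miss by around two synapses, so close ranks are effectively ties.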